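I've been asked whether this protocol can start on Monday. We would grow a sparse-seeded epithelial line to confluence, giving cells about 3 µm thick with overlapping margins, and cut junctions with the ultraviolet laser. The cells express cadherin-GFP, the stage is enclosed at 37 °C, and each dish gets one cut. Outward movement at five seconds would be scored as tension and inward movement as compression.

My first thought is that one cut might relax the sheet for the next, but one cut per dish disposes of that. I'm less comfortable about the thickness. We would be steering by one labelled structure in a layer so shallow that the damage could span it. Under those conditions, anything sharing the target's footprint may be injured too, and the recording gives no warning that the experiment has changed.

What could share the footprint here? With overlapping cells, a nucleus could slide under a junction. That is common in the Drosophila amnioserosa, where cuts mostly move inward and the occasional outward response is associated with a nuclear hit. It's a correlation from one tissue, with no known mechanism, so I can't assume that it carries over. Our monolayer may really be tensed. Still, if it does carry over, we would overcall tension, and these recordings couldn't reveal the mistake.

I'll ask for one change before we start: a red histone marker alongside the cadherin. First we should take stacks to see whether nuclei do underlie junctions, and make pilot cuts to measure the extent of damage. If nuclei are within reach, we'll compare cuts deliberately placed over and away from them. Real tension should show as outward movement in the second group too.

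For the main run, each site gets a fresh stack and must be clear of all nuclei, the neighbours' included. We'll image them again afterwards, score hits blind to direction, and set those cuts apart before interpreting any outward movement.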